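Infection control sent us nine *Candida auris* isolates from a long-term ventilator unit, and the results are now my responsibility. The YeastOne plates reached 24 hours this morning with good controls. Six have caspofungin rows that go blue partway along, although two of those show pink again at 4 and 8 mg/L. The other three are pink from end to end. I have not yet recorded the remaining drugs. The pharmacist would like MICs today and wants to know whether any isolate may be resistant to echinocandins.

I should read the three all-pink caspofungin rows by growth, and use micafungin and anidulafungin color endpoints to decide which isolates are suspect. Wild-type cells can be inhibited by caspofungin yet remain active enough to turn the indicator. Since *FKS1* mutants give solid pink rows too, color would lump the two together.

1. For the six rows that change color, I will write down the first purple or blue well. The returning pink at 4 and 8 mg/L is a paradoxical effect that I can disregard.
2. For the other three, I will examine the bottoms with the magnifying mirror, starting with the drug-free control. The lowest concentration with about half that much growth is the MIC, and I will label it "read by growth." I will write "above 8 mg/L" only if no well shows that reduction.
3. On all nine plates, I will read anidulafungin, micafungin and fluconazole by color. Extending the growth endpoint to them would make some resistant isolates look susceptible.
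4. I will send any isolate with micafungin or anidulafungin above 0.25 mg/L for *FKS1* sequencing or confirmatory testing, whatever its caspofungin result. Waiting for the tentative CDC breakpoint of 4 mg/L could miss something like a third to a half of mutants.

The growth reading is off-label and depends on my eye, so those values stay provisional until we validate it. That means two blinded readers recording both endpoints on sequenced mutants and wild types, including some with all-pink rows, with reference microdilution set up from the same suspension. We will count false resistance and false susceptibility, and compare with genotype as well, because the reference method can overlook mutants.

I will tell the pharmacist that 0.25 mg/L is a screening value. The support for this approach is narrow, mainly concerns clade I, and does not extend to patient outcomes.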